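Chemical preservation takes time, and delicate material can be rearranged before it is secured. In sea urchin embryos, most of the signalling protein Ephrin sits on slender cellular threads. Routine fixatives lose those threads, but the right tissue still stains, so you underestimate the protein's reach. A believable result can come from a damaged specimen.

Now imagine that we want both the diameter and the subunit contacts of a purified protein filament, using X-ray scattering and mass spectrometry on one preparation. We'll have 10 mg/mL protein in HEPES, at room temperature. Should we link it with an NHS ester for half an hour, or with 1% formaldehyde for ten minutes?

Once more, everything we learn passes through a fixative. The filament's order is our fragile thread, and sensible cross-links are our convincing stain. The embryo can't tell us which way we'll err, but proteins are known to read too large, so we could report an overly thick filament.

Within ten minutes, the 1% formaldehyde you use on cells can aggregate purified protein and disorder its assemblies. The embryo needs a different buffer, but here you change the cross-linker. Take the ester BS³, which at 1-10 mM barely alters scattering for up to an hour. Start with 1 mM, freshly dissolved, for thirty minutes, and quench with 50 mM Tris. Then overlay an untreated curve, and reject the sample if low-angle intensity rises or the oscillations blur.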